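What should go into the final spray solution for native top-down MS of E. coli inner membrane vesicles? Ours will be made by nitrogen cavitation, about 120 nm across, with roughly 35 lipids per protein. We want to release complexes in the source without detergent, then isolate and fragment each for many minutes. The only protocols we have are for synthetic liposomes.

**Best answer:** Check how your material differs from the one those protocols serve. How much help a separation needs often depends on how much there is to strip away, so recipes don't automatically transfer.

Synthetic liposomes carry up to 1,000 lipids per protein, against your 35, so their strong superchargers are probably more than you need. Their glycerol-free buffers also offer little protection to crowded vesicles, which tend to aggregate. You could lose the spray before collecting enough fragments for an identification.

Choose a mild agent for this lipid-poor membrane. Use 5% (v/v) plain glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Most people remove glycerol, but here it supercharges enough for in-source release and supports spraying for around two hours. Treat 5% as a starting point, and judge adjustments by complexes resolved and spray lifetime at fixed settings.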